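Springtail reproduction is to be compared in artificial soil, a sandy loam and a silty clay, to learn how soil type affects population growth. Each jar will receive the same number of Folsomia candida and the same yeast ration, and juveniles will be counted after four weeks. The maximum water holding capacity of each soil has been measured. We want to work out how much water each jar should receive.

Juvenile counts depend partly on available water, which depends on suction. Capillary suction varies inversely with pore radius, so equally filled soils with different pores pull unequally. Hence 40–60% of capacity suits artificial soil, while fine soil at 60% can approach −1,600 hPa.

It follows that suction should be fixed first. Measure each soil's retention curve, read volumetric content θ near −40 hPa (pF 1.6), and calculate total water per gram as θ × water density/dry bulk density. Expect roughly 65–80% of capacity in natural soils. This target is borrowed from earthworms, so check control reproduction.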